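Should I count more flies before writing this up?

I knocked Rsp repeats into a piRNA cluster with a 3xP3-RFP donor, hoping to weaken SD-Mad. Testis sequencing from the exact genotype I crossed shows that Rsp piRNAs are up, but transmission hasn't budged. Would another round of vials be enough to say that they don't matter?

Your reads come from a cluster that now contains a strong marker promoter, which may make its RNAs detectable but ineffective. Extra vials cannot reveal that. Delete the RFP cassette with Cre if it is floxed, or by editing, and check by PCR that the repeats remain. Then retest beside matched marked and parental flies before believing the null. Evidence for masking is thin, but this checks it cheaply. Also try raising RNAs from endogenous Rsp. Accept a Kipferl knockout as backup only after replicate libraries show increased Rsp small RNAs in your genotype's testes.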